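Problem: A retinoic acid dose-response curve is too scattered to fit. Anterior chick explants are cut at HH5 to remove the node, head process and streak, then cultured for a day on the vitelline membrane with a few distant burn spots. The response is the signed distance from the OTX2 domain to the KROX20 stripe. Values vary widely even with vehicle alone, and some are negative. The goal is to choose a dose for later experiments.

A stained domain lies wherever its cells have been carried, so these distances record movement as well as patterning. With the midline slot open and confinement loose, the neural halves fold separately, collide and protrude backwards. This can split OTX2 into patches and put it behind KROX20 without any drug.

Remedy: Do not choose a dose from these distances. Taking absolute values or adding replicates will not undo the distortion. Repeat the series, clearing yolk and saline from each explant and pushing its cut edges together with an eyelash knife. Using a soldering iron at about 250°C, burn small spots in the membrane close around the whole explant. Always do both. Confirm contact, record orientation and incubate for about 24 hours.

Check: Vehicle controls should have healed midlines and OTX2 in front before you fit a curve. Co-stain for CHORDIN and analyse positives separately. Evidence for this remedy is limited to example movies and stains, so pilot a burn distance that maintains closure without scorching, and film cultures if reversals persist.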